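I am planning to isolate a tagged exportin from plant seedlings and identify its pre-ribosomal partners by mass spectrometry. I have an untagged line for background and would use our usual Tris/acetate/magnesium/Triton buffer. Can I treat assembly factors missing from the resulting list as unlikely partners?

Only do so if known cargoes come down with your bait. Budding yeast Crm1 can emerge from that buffer with no detectable pre-ribosomes, whereas it recovers pre-rRNAs in phosphate/NaCl buffer containing EDTA, fluoride, vanadate, protease inhibitors and 0.2% NP-40. Your exportin might behave likewise. Divide tagged and untagged extracts between your buffer and that complete mixture, and compare known cargo enrichment at similar bait recovery. Stay with your buffer if it captures those cargoes, and move to phosphate if it alone does.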